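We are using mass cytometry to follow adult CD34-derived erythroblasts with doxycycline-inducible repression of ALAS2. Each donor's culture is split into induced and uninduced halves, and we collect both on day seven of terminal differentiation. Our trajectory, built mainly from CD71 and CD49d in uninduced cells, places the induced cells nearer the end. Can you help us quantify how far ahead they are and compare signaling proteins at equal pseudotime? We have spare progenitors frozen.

Thaw those progenitors and establish the direction by microscopy before quantifying any lead. Your trajectory learned what low CD71 and CD49d mean in normal cells. With heme deficiency and iron loading, both can decline while cells remain less mature. Metal-tagged antibodies measure the same proteins as fluorescent ones, so neither the instrument nor additional donors will remove a shared bias.

1. Reserve cells for May-Grünwald-Giemsa cytospins before cytometry staining. Have a blinded reader classify them as proerythroblasts or basophilic, polychromatic or orthochromatic erythroblasts. Nuclear condensation and size should dominate, because low heme changes cytoplasmic color. Base your conclusion on these counts.

2. Grow both halves with and without added iron, such as 100 µM sodium ferrous citrate. Use a labile iron probe and Prussian blue, counting a ring sideroblast when five or more granules span at least a third of the nuclear circumference. Normal transferrin receptor mRNA does not rule out loading.

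3. Include an induced culture given 1 mM 5-aminolevulinic acid throughout differentiation, and stage it identically. This supplies the product of ALAS2. If heme and mature forms increase while rings decrease, you have support for a maturation defect caused by heme deficiency. Heme recovery alone does not establish stage.

4. Drop the comparison at equal pseudotime, which amounts to sorting on the doubtful markers by computer. Collect uninduced cells on several earlier days and select a sample whose morphology is no more mature than the induced sample's. A signaling deficit that survives this comparison is unlikely to be due only to delay. Any other assay needs its own early control.

5. Present cytometry and morphology together, including any conflict. Reserve statements about speed for a time course.

The reversal is known from very limited material, and iron's role in causing it is unproven. If your slides validate the trajectory in induced cells, you can use it there.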